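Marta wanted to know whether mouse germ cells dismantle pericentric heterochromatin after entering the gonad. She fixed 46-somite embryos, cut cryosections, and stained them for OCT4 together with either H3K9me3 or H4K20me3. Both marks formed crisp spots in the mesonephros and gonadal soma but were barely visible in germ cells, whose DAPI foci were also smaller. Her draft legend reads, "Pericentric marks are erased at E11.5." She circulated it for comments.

The usual approach is to accept bright neighbours as proof that the stain worked, perhaps adding antigen retrieval for reassurance. Its flaw is that routine fixation can make these marks look absent specifically in E11.5 germ cells. Citrate retrieval alone does not reliably prevent this, whereas further fixation preserves the signal. Marta's DAPI observation does not help either, because germ cell pericentromeres simply cluster less.

She should repeat the experiment as follows.

1. Keep using cryosections, from tissue fixed for three hours in ice-cold 4% paraformaldehyde. H3K9me3 is unreliable in paraffin.
2. Thaw the slides and remove the embedding medium with PBS.
3. **Post-fix on the slide for 30 minutes at 37 °C.** This is the decisive change, and 4% paraformaldehyde is a reasonable fixative. Give a companion slide ten minutes at room temperature, which is insufficient and will expose any dependence on fixation.
4. Rinse briefly in PBS, skip heat retrieval, and block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum.
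5. Apply the mark and OCT4 antibodies overnight at 4 °C, followed by washes, secondary antibodies and DAPI.
6. Prepare spreads from fresh, pooled gonadal regions. Digest in a trypsin-like enzyme for six minutes at 37 °C, wash in PBS with 5% serum, and dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. Stain for the same targets.
7. Using identical imaging settings, compare germ and somatic mean intensities over whole nuclei and within above-background regions coinciding with dense DAPI.

The spreads matter because the evidence for post-fixation in sections is sparse and qualitative, and its mechanism is unproven. Marta should expect H3K9me3 to persist with some reduction, and H4K20me3 to be distinctly weaker but detectable. The word "erased" is justified only if both preparations support it.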